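An instrument sees what is left when a sample reaches it, and unfinished chemistry can change that considerably. Take ACE2, an enzyme that nibbles the ends of proteins. Made in insect cells, it loses the tag used to purify it, probably through its own activity, during days in culture. You recover little and blame production.

Or take a tube of citrate blood turning on a mixer. The platelets stick together as time passes, and after three hours the count may be down by about a third. Counting again won't bring them back. In each case, time in the vessel masquerades as biology.

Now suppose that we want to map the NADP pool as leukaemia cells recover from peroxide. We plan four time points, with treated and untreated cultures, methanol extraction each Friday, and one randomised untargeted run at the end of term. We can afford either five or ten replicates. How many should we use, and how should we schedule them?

Our freezer is the mixer, and our cofactors are the vanishing tag. They probably degrade and interconvert as they wait, and peroxide-treated extracts may behave differently from untreated ones. Ten replicates would then give us a more precise biased curve, perhaps showing an overshoot where there is a dip. With platelets we know which way the error runs, but here we don't, so we can't correct for it.

Untargeted measurements can reverse the direction of an NADP change, so take five replicates and spend the savings on a targeted assay. Arrange for every harvest to be analysed that day. Extract in cold 40:40:20 acetonitrile:methanol:water with 0.1 M formic acid, neutralise after three minutes on ice, and calibrate each form freshly. Before reporting a rise or fall, compare it with related metabolites, and confirm that spike recovery differs between groups by much less than your effect.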